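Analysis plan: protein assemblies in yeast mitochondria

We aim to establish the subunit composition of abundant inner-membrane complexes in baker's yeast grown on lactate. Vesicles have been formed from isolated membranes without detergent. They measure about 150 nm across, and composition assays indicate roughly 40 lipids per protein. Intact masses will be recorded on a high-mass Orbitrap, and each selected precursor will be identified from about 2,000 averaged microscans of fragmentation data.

We will choose supercharger strength from the lipid-to-protein ratio. Strong agents suit synthetic liposomes with around twenty times more lipid, whereas our crowded vesicles risk clumping during long acquisitions. Instead of removing glycerol, we will therefore include it at 5% (v/v) in 500 mM ammonium acetate, to stabilize the vesicles while charging them enough for ejection in the source. Because support comes only from bacterial membranes, we will run matched aliquots with and without it. We will adopt glycerol if more complexes resolve without collision-cell activation and the signal outlasts a full acquisition.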